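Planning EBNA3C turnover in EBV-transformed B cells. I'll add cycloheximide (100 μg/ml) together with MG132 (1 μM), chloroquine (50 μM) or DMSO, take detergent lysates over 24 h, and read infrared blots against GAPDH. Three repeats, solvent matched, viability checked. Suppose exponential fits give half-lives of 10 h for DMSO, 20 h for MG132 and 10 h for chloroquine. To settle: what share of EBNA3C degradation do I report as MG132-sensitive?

The share follows from rate constants, since parallel degradation routes add as rates. With k = ln 2 divided by the half-life, DMSO gives 0.069 per hour and MG132 gives 0.035 per hour.

If that comparison misled despite clean controls, one unseen step could be synthesis, because MG132 might raise EBNA3C transcription. However, extra transcript matters only if translated, and new protein would have to replace roughly half of the ongoing loss. Cycloheximide at 100 μg/ml, added at the same time, makes that very unlikely.

The other unseen step is extraction. MG132 could drive EBNA3C into the discarded pellet while GAPDH stayed normal, making insolubility look like degradation and understating the stabilisation. This would require a substantial fraction to move. With a modest dose and no newly made protein to aggregate, there is little reason to expect that, and a late pellet blot would check it.

Report about 50% of EBNA3C degradation as MG132-sensitive under these conditions, calculated as (0.069 − 0.035)/0.069, with no detectable chloroquine-sensitive component. The remainder is not necessarily proteasome-independent, since 1 μM MG132 may inhibit incompletely.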